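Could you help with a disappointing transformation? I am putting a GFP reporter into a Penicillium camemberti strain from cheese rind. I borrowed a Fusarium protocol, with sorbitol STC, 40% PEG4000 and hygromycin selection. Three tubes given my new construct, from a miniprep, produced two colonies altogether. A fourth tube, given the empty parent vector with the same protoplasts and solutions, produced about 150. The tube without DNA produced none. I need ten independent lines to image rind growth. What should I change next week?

Start with the new plasmid, and keep your solutions as they are.

When a borrowed protocol gives almost nothing with any DNA, the sugar in the STC (sugar, Tris and calcium buffer) and PEG solution is a serious suspect, even if the protoplasts regenerate well. That calls for crossing mannitol, sorbitol and sucrose with several PEG concentrations. Your parent vector, however, gave about 150 colonies in those very solutions, against a clean negative control. Sorbitol supports transformation of this strain, and what differed between your tubes was the DNA.

1. Measure the miniprep with a fluorescent DNA assay and run it on a gel. Leftover RNA inflates absorbance readings, so you may have added far less plasmid than you intended.
2. Check the construct by restriction digest and sequencing. Make sure that cloning left the resistance gene, its promoter and its terminator intact.
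3. Make a clean, larger preparation from a verified clone, purified in the same way as the parent vector.
4. Divide one fresh batch of protoplasts among the reporter, the parent vector and a control without DNA, with three tubes each. Use equal molar amounts of the plasmids, both circular or both linear.
5. Transform with your sorbitol STC and 40% PEG4000, then recover and select as before.
6. Pick about twenty separate colonies and purify them through single spores. After six subcultures, confirm them by PCR and fluorescence alongside the wild type.

If the fresh preparation restores the yield, the miniprep was the likely fault. If verified, clean DNA still fails while the parent vector works, ask whether the insert harms the cells, and try expressing it from a weaker promoter.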